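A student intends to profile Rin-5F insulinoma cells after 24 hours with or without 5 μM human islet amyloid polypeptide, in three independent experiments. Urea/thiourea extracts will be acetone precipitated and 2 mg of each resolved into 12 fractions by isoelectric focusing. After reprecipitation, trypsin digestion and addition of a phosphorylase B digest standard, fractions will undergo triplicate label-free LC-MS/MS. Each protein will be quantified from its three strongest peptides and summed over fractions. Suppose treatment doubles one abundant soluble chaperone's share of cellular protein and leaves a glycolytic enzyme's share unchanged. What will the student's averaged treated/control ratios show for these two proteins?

Several of these reagents do more than their intended jobs. Urea can carbamylate amines, residual acetone can modify peptides, and leftover thiourea or focusing ampholytes can interfere with digestion or ionisation. Reprecipitation removes much of that carryover, however, and both conditions receive the same chemistry. To hide a doubling, these effects would have to remove about half the chaperone's signal specifically from treated samples. Nothing here suggests that asymmetry.

Recovery is the next concern. Pellets redissolve incompletely, tubes and focusing strips retain protein, and a protein may straddle fractions. Phosphorylase B is added afterwards, so it corrects instrument response but not those losses. Still, adsorption is minor with 2 mg of input, abundant soluble proteins usually recover consistently, and summing fractions largely accommodates shifts between neighbours. Each protein's characteristic recovery and peptide response mostly cancel in its treated/control ratio.

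The IAPP itself could also stick to cells and enter the extract. At 5 μM it amounts to about 20 μg per millilitre of medium, and only part will accompany milligrams of cellular protein. That might dilute both proteins by roughly a few percent, far too little to disguise a twofold difference.

The student should see an averaged ratio near 2 for the chaperone and near 1 for the glycolytic enzyme. As a rough estimate, scatter of 20 to 30% would be unsurprising, but the ratios should reflect each protein's share of cellular protein.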